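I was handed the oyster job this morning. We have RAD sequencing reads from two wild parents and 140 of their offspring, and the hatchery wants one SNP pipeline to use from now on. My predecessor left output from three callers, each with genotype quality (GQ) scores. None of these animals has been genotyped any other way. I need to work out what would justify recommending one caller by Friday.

My first instinct is to filter hard on GQ and compare shared, segregating markers. But a caller that invents heterozygotes could pass, because its excess SNPs, even high-GQ ones, sit at truly monomorphic sites.

So I'll classify each caller's entire output by the fraction of called oysters that are heterozygous. Below 0.2, I'll assume AA×AA and count every minor-allele call as wrong. Separately, I'll count Mendelian inconsistencies at 0.2–0.8 (segregating) and above 0.8 (AA×aa). Then I'll vary GQ and compare each tally at equal numbers of segregating-site calls.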